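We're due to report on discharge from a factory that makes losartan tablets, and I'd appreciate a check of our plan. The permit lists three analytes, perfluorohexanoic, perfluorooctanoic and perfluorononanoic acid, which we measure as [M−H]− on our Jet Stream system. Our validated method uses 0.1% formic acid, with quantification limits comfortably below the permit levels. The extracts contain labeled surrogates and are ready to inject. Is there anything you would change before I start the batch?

A hasty answer would see losartan and promise ten times the signal from 1 mM ammonium fluoride. That gain applies to most sartans measured as [M+H]+ on Jet Stream. Your analytes are perfluorinated acids in negative mode, where the additive makes a difference of only tens of percent, and your limits already suffice.

Keep formic acid and run the validated method. Include your normal blanks, calibration standards and spiked extracts, check surrogate recoveries, and report the concentrations against the permit levels.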